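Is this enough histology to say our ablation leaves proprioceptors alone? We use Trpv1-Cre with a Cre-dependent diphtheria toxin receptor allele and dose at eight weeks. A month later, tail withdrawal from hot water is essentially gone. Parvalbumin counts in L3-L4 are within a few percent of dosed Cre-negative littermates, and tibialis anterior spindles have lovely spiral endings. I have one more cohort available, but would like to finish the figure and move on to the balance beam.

Your Cre is constitutive, so the receptor was switched on permanently in cells that expressed Trpv1 in the embryo. Dosing at eight weeks still targets that lineage, and it includes proprioceptors serving back muscles.

Your samples would barely register their death. The fractional drop in a count equals the subtype's share times the fraction killed. Back-type cells are roughly 10% of proprioceptors at L3-L4 and 60% in mid-thoracic ganglia, so killing half gives drops of 5% and 30%, with tibialis unchanged.

Use the remaining cohort and its littermates as follows.

1. Dissect T6-T9 and L3-L4 ganglia into separate tubes. Count parvalbumin neurons per ganglion, with Runx3 to exclude cutaneous mechanoreceptors.
2. Label erector spinae and tibialis for VGLUT1 and neurofilament. Report absolute numbers of innervated spindles and tendon organs in matched regions. Abdominal muscle is an optional extra.
3. Label thoracic and lumbar cord for VGLUT1 and ChAT. Count boutons on motor neuron cell bodies and proximal dendrites, separating the median motor column (back) from the lateral (limb). Lumbar sections give you both together.
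4. If the result is unclear, pair parvalbumin with in situ probes for Tox (back), C1ql2 (abdominal) or Gabrg1 plus Efna5 (limb). These are embryonic and newborn markers, so try them on adult controls first.
5. Cross the driver to a reporter and measure the labeled fraction of proprioceptors at each level to estimate the expected loss. Adult TRPV1 staining will miss this lineage.

Steps 1 to 3 matter most. Selective loss shows up as fewer thoracic cells, back endings and median column boutons alongside normal limb values. In that case, poor trunk control on the beam could not be assigned solely to missing pain or heat sensation.

The lineage may include only some back proprioceptors, and the number actually killed is unknown until you count.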